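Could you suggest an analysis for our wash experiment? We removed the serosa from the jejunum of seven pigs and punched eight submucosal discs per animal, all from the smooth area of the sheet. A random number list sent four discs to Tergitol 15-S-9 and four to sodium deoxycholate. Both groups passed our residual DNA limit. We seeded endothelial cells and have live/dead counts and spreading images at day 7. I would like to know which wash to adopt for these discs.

An ordinary paired analysis will answer this. Detergent comparisons on jejunal submucosa go wrong when one treatment gets smooth tissue and the other gets the neighboring wrinkled tissue, as can happen after a lengthwise split. Your discs all came from the smooth area and were assigned at random, so that difference cannot lie between your groups.

1. Average the four discs for each wash within each pig, since the animal is your replicate.
2. Subtract deoxycholate viability from Tergitol viability to obtain seven differences.
3. Report their mean with a 95% confidence interval, which is the mean ± 2.447 × s/√7, where s is the standard deviation of the differences.
4. Plot the pairs to see whether the animals agree, and check that the spreading images favor the same wash.

If the interval excludes zero and the gain is large enough to matter, adopt the better wash for your discs. If it includes worthwhile gains in both directions, the choice remains open. You can run this on the counts you already have.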